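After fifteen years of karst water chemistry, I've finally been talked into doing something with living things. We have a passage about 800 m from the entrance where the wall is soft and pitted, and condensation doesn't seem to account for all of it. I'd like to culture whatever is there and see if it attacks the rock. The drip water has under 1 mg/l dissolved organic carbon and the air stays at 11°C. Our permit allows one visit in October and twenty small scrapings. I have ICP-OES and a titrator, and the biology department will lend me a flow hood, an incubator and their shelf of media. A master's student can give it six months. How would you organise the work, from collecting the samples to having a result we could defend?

I'd isolate on dilute media, screen under several nutrient conditions, then measure dissolution of your own rock at 11°C.

1. Before October, prepare media and practise the assay on spare limestone.
2. Take twelve pitted and eight sound scrapings with sterile tools. Keep them cool, reserve portions for SEM and frozen DNA samples, and plate within 48 hours.
3. In months 1 and 2, spread dilutions on tenth-strength R2A and drip water agar at 11°C, with and without cycloheximide (50 mg/l) against fungi. Purify about 30 isolates, including latecomers, and freeze in 20% glycerol.
4. In month 3, screen for halos on minimal agar containing 2 g/l CaCO₃ with 0, 0.2 and 5 g/l glucose. Keep the sugar-free plates, since glucose can suppress clearing by cave Streptomyces on this base. Rich media can exaggerate or suppress dissolution.
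5. In months 4 and 5, incubate five isolates, including one negative, in triplicate with weighed rock coupons in 50 ml filter-sterilised drip water, with and without 5 mg/l added carbon. Include sterile, killed-cell and rock-free controls. Follow Ca, Mg, pH and alkalinity, and calculate saturation indices.
6. In month 6, examine coupons by SEM, outsource 16S identification and write up.

Dissolution above controls, with etching beneath cells, would show capability under near-cave conditions, though not the rate on the wall. Ask now whether the permit covers collecting five litres of drip water, and otherwise make a synthetic match.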